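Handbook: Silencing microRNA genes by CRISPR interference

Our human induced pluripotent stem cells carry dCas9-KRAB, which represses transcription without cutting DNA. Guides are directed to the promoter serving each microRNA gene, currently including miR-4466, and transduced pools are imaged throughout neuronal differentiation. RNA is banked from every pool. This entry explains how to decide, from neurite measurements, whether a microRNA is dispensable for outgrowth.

Most people would confirm that the targeted primary transcript fell, then score neurites. That overlooks other sources: miR-4466, although annotated on chromosome 6, also matches transcribed ribosomal DNA.

1. Find all mature-sequence matches in a gapless human assembly, because earlier builds exclude most ribosomal repeats.
2. Record them as unproven, since transcription alone does not demonstrate mature microRNA production.
3. Assay the mature RNA in silenced and non-targeting pools. Support for a ribosomal contribution is inconsistent, so your cells must decide.
4. Interpret normal outgrowth only after confirming strong depletion, because remaining RNA could still function.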